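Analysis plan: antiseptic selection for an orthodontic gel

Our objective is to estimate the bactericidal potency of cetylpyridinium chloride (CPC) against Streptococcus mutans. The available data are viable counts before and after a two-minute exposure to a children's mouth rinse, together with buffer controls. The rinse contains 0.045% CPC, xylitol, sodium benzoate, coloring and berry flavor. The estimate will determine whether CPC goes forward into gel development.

Existing counts will be attributed to the rinse, because benzoate can inhibit CPC and make a useful active appear inadequate. The potency estimate will come from new tests of 0.045% CPC alone, run beside the rinse and CPC plus the rinse's concentration of benzoate, at equal pH, soil load and duration. The outcome will be log10(control CFU / treated CFU). A decrease with benzoate exceeding replicate variation will indicate antagonism. If both arms reach the detection limit, exposure will be shortened. Because the supporting evidence is sparse and viral, no effect size will be assumed.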